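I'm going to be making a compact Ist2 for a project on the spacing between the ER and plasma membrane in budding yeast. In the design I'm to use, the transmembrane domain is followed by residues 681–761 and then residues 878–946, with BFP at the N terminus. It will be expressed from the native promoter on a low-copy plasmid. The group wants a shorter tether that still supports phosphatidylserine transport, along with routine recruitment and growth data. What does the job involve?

Residues 878–946 are still there, so this is an internal deletion that keeps both membrane anchors. The known difficulty arises when that end is removed, leaving BFP-tagged Ist2 mislocalized and apparently aggregated. That result is not consistent across labs, which is why such truncations need individual imaging, but my design retains the attachment they lose.

The linker is also long enough. The Osh6-binding region, 704–761, would be too short alone. Starting at 681 adds 23 residues on its ER side, which gives normal localization and phosphatidylserine transport. I can go straight to the requested work.

1. I'll assemble the construct as drawn, joining the transmembrane domain to 681–761 and then to 878–946. I'll sequence the plasmid as I would any new clone.

2. I'll put full-length Ist2 and the Δ736–743 binding mutant in the same vector. They provide the usual positive and negative controls, with the same promoter and tag as the compact version.

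3. For the recruitment data, I'll transform ist2Δ cells expressing fluorescent Osh6 and grow them to mid-log phase in selective medium. I'll record cortical Osh6 for each plasmid at the same microscope settings.

4. For the growth data, I'll transform ist2Δ psd1Δ cells and preculture them with 2 mM ethanolamine. Then I'll wash them, match their densities and spot serial dilutions on medium with and without ethanolamine. Growth without the supplement is my functional readout.

5. I'll report recruitment and growth separately, because one shows where Osh6 is and the other shows whether the pathway works.

The design needs no changes, so I'll order the primers and build it for the spacing project.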